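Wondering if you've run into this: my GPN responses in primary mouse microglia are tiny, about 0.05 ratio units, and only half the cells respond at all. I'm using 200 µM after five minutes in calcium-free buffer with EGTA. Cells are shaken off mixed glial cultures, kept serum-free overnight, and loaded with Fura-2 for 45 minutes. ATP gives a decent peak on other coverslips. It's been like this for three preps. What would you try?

I'd first shorten the calcium-free step. Five minutes in EGTA can drain stores in small cells, including the ER calcium that contributes to GPN responses. Keep the cells in normal calcium, switch to calcium-free buffer with 0.1 mM EGTA for just 30 to 60 seconds, then add GPN. Your ATP peak shows that the dye works, but if it was recorded in normal calcium, it says little about stores under your GPN conditions.

Next I'd suspect the GPN, especially if all three preps shared one stock. Make it fresh in dry DMSO, freeze single-use aliquots, and dilute it just before use. Exchange the bath or add a large volume of 2x solution, since poor mixing can give patchy responses. At 200 µM it should largely clear LysoTracker within a few minutes, which is an easy check of both the compound and its cleavage by cathepsin C.

The overnight serum withdrawal comes third, as it stresses microglia and can alter their lysosomes. Compare cells kept in serum or in conditioned medium from the mixed culture. Also look at the Fura-2 image, because microglia readily trap dye in vesicles, which blunts ratio changes. If it's punctate, load 2 µM for 30 minutes at room temperature and allow 20 minutes for de-esterification. Adding 1 mM probenecid helps retention.

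You can sort most of this out in one session. Using fresh GPN, compare the short and five-minute washes on starved and fed cells, and give ATP after the long wash on a spare coverslip. A weak ATP peak there points to store depletion. Persistent LysoTracker points to GPN or its cleavage.

If LysoTracker clears and the response stays small, that may be its real size. Measure area under the curve across all cells against a DMSO addition, and cross-check with 20 µM ML-SA1 for TRPML release or 1 mM LLOMe for lysosomal permeabilization.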